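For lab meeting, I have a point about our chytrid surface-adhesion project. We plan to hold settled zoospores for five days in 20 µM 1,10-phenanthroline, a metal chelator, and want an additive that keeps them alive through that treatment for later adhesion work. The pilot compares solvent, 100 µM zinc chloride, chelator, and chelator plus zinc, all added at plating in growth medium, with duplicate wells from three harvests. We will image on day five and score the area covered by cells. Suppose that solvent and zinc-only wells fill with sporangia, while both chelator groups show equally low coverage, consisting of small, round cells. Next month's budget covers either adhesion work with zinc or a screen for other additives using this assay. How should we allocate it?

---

Your choice depends on whether equal coverage means that zinc failed to keep the cells alive. The full solvent wells rule out poor harvests or medium, and the zinc-only wells show that this dose is not harmful by itself. Too little zinc is also an unlikely explanation, since it is in fivefold excess over the chelator, although the medium will bind some. You can be fairly sure that zinc did not restore growth.

However, you want survival, and coverage on day five mostly reflects enlargement and reproduction. A zoospore that encysts and stays alive but arrested is a small, round cell. One that encysts and then dies can leave a walled body of much the same size. The chelator-only wells could therefore be dead and the zinc wells alive, with identical scores. That is chemically plausible, because phenanthroline binds several metals, and zinc might relieve a lethal effect while development remains blocked. It is also possible that both groups are dead, or that both are alive.

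The screen would inherit this blindness. It would discard additives that preserve arrested cells and favour those that restore growth, including ones that merely cancel the treatment you want to maintain.

What separates these possibilities is whether the cells recover. On day five, gently wash both chelator groups into fresh medium, using the pilot wells if they are still available or one repeat plate if not. Photograph the same fields before and after washing so that detachment is not mistaken for death, then score the fraction of the original cells that enlarge into sporangia over the next several days.

I would hold the budget for that result, since I cannot tell from coverage which way it will go. If zinc gives clearly better, usable recovery across the three harvests, fund the adhesion work with zinc. If both groups recover well, do the adhesion work without an additive. Only if neither recovers adequately should the money go to a screen, and it should then be scored by recovery after washout.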